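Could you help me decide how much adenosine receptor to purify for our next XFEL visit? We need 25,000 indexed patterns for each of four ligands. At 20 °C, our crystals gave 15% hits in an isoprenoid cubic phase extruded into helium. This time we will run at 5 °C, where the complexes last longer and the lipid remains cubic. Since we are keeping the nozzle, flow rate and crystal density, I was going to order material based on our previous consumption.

Measure indexed frames per collected frame in a short cold run before fixing the budget. Chilling can stiffen the matrix, so it widens and piles into lumps where warm material would break off under the pulses. With more material in the beam, hits may roughly double. Overlaps reduce the share that index, but usable frames still increase, so your old consumption could overstate your needs.

Divide 100,000 by the measured yield, then by frame rate, and multiply by flow rate to get sample volume. Support for this gain is thin, so keep reserve protein until beam-on video and the pilot confirm it.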